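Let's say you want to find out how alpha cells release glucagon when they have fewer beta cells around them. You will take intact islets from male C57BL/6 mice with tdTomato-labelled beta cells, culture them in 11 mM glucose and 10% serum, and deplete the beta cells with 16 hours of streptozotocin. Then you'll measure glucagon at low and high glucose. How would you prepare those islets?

Streptozotocin spares non-beta cells in culture only at a suitable dose. One millimolar reduces beta cells selectively. Raise it to 1.5 to finish the job, and you kill nearly every cell in the islet. Low glucagon could then simply mean dead alpha cells.

You may object that glucagon-positive islets remain in high-fat-fed mice after 150 mg/kg has removed almost all their beta cells. They do, but that rests on staining without counts, so we can't say how fully the other cells survive. It doesn't choose your culture dose.

Before any secretion assay, then, compare vehicle with 0.5, 1 and 1.5 millimolar, dissolved at the last moment. Disperse the islets, keep the shed cells, and run them through the cytometer with a viability dye and counting beads. Count the living cells with tdTomato and those without. Forget typing the dead, since dying beta cells lose their colour. Divide each count per starting islet by its vehicle value.

Take forward a dose where only beta cells drop, starting from 1 millimolar, and report how many beta cells remain alongside your glucagon results.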